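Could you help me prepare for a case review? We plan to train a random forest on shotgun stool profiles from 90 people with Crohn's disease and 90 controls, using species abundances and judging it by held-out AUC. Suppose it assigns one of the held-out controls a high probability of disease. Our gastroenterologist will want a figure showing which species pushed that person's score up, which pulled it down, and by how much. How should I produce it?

Use SHAP values for that person's sample.

There is a neighboring job for which I would advise differently. When gut microbiome forests are pruned at the knee of the importance ranking, and only features chosen in every split are kept, SHAP leaves shorter lists than Gini importance at similar AUC. Labs differ on that result, so anyone building such a list should start with Gini and check it on their own data. Your figure, however, concerns a single prediction. Gini gives one unsigned number per species for the whole forest and cannot say what happened to one person.

1. Keep the exact forest that made the prediction, and prepare the sample with the same preprocessing and column order as the training data.
2. Build a `shap.TreeExplainer` for that forest. If you supply background samples, take them from the training set and record which they are, since they define the baseline.
3. Compute the sample's SHAP values and select those for the Crohn's class. Look at `classes_` to confirm which output that is.
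4. Confirm that the baseline plus the sum of the values equals the predicted probability. For a scikit-learn forest classifier, they should agree to within rounding.
5. Draw a waterfall plot of the ten or so largest contributions by absolute size, pooling the rest. Positive values push toward Crohn's disease and negative values toward control.
6. Beside each species, show this person's abundance and the training medians for cases and controls.

In the caption, say that the bars explain the model's score, which is a different matter from what causes disease, and that correlated species can share credit. Then take the SHAP waterfall plot to the review.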